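Two liquid condensates can seem to rearrange at very different speeds when they don't. The customary estimate, taken where elastic and viscous moduli cross, presumes a single relaxation. If one sample has a strong second, faster relaxation, its crossing follows that instead, and the ranking misleads.

People recalling a dot's position drift toward favoured parts of a picture. Fit four attracting points and you get four, even if there are more regions, with the points misplaced to cover them. Each analysis presents the consequence of its own assumption as a finding.

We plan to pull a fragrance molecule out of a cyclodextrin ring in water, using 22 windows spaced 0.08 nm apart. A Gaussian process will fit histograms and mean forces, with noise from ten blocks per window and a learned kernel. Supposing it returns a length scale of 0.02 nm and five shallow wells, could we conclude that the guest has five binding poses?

One ingredient is supplied as certain while its neighbours are estimated, so its errors become theirs. Our preset noise matches the lone relaxation and the four points. It allows for sampling scatter but not kernel mismatch, which the fit can accommodate by shortening its length scale. A value far below the window spacing suggests exactly that, so the wells could be artefacts. This remains a suspicion for cyclodextrins, since the evidence comes from a peptide–membrane system.

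The earlier cases call for richer structure, whereas this one calls for letting the noise absorb mismatch. Before counting poses:

1. Replace the block variances with two unknowns, one for histogram values and one for mean forces.
2. Sample them jointly with both kernel parameters, allowing noise well above sampling error.
3. Run four dispersed chains, requiring R̂ below 1.01.
4. Average the profiles, and pursue only wells that survive beyond their uncertainty.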